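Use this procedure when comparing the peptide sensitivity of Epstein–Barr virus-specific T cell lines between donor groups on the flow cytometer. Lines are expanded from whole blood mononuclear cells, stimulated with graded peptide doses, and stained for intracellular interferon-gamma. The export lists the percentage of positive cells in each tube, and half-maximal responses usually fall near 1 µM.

1. Dilute peptide to about 10 pM. In mixed lines, a sensitive minority barely changes EC50 but leaves a low-dose tail.
2. Acquire enough events to resolve a few percent of the maximal response, because tails are faint.
3. Compare groups on the lowest dose that stays at least twice the unstimulated value, choosing this rule in advance to avoid bias.
4. Check backgrounds and scale curves to their maxima, since larger responses alone lower that dose.
5. Confirm differences in a second run, as supporting evidence for this readout is sparse.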